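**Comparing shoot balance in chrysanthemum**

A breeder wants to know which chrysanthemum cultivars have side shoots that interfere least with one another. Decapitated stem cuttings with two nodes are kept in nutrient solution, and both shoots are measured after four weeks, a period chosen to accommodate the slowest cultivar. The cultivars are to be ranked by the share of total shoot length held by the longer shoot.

This share, the relative growth index, contains no information about timing. A hypothetical cutting with shoots of 57 and 3 mm scores 0.95. If the leader halts and the other shoot reaches 53 mm, it scores 0.52, and nearly all evidence of dominance disappears. Such handovers are common in certain Arabidopsis lines. Their frequency in chrysanthemum is unknown, so check before ranking.

Measure both shoots daily, and use the curves to find a rate that separates slow from rapid growth, since the Arabidopsis value of about 2.5 mm per day may not transfer. Score only cuttings with an active shoot, noting their proportion. Graph each cutting's upper shoot against its lower shoot, day by day. Shoots growing together follow the diagonal, lasting dominance follows an axis, and a handover bends sharply from an axis toward the diagonal.

Where handovers are absent, the four-week ranking stands. Otherwise, compare cultivars by how often each pattern occurs, crediting weak competition only to shoots that extend together.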